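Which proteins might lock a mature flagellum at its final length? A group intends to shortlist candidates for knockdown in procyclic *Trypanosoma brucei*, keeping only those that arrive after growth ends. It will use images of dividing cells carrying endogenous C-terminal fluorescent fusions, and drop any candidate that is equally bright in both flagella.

Brightness per unit length is proportional to fusion density multiplied by the fraction of fluorophore matured. Therefore:

New/old brightness = (new/old fusion density) × (new/old matured fraction).

Fast maturation brings the last factor towards one. The remaining factor describes the fusion, and C-terminal tagging disrupts the old-flagellum enrichment of late-arriving ponticulus proteins. Possible explanations include replacement of the 3′ untranslated region (UTR), interference by the tag, and entry without assembly.

Before dropping a candidate, compare an N-terminal fusion retaining its native 3′ UTR, with the same fast fluorophore on both. Keep conflicting candidates until untagged cells settle their timing.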